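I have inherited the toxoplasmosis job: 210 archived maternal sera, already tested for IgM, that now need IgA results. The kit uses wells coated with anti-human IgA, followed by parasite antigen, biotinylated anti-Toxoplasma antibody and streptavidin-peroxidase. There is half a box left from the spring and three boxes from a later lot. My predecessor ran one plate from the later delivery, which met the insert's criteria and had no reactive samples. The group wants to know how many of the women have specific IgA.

Above all, I need a serum independently confirmed to contain Toxoplasma IgA, and it must read positive on every plate whose negatives I accept. I'll choose a weak but dependable one, because a strong one could stay positive through a large loss of sensitivity. A negative serum goes beside it.

Why not rely on the vials in the box? A patient's signal needs capture antibody, specific IgA, antigen, detection antibody and enzyme. If the controls are simply biotinylated IgA, they stick to the well and pick up streptavidin directly. They would look perfect with dead antigen, while every woman read negative. I don't know how widespread that design is, so I'll ask the supplier. Failing an answer, I'll run the controls with and without antigen and detection antibody. Colour that survives the omission means they skip those links.

Before thawing more study material, I'll put 8 to 10 known sera, from negative through weak to strong, on both lots. Twofold dilution endpoints should expose a subtler gap. That is only a screen, and I can't quote a sensitivity from it.

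Then I'll plot my weak serum's optical density and ratio to cutoff by run and lot, setting limits three standard deviations either side of the mean of good runs. If it isn't positive, the plate is void.

My predecessor's plate stays unverified until I repeat it with that serum. Few positives may be plausible here, but a broken assay would give none whatever these women have, so I won't count anything yet.

If only the later lot fails, I'll substitute spring reagents one at a time to see which restores the signal, purely to find the fault. Then I'll tell the manufacturer, retest affected sera and revalidate any replacement components. Even a sound plate won't rule out blood drawn before the antibody appeared.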